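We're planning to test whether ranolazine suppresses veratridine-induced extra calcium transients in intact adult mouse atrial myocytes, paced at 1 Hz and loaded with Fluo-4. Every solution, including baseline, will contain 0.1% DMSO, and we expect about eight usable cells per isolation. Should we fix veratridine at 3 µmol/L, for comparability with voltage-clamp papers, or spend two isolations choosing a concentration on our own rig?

The solvent is what most people would query, but yours is the same in every solution, so it can't explain a difference between treatments. I'm more concerned about carrying a number from a controlled system to one that is free to drift. Where a small imbalance recurs faster than it is cleared, the outcome can be far larger than the initial action suggests.

Those papers describe cells whose voltage and internal sodium are imposed. In yours, a handful of channels that stay open would probably add sodium at each stimulus, hindering calcium removal by the exchanger. At 3 µmol/L you could lose whole isolations to hypercontracture, or decide that ranolazine does nothing because the cells were beyond recovery.

Spend the two isolations. In paced mouse ventricular myocytes, around 20 nmol/L veratridine can bring on unpaced transients in minutes, and more causes irreversible overload, so clamp doses can be at least a hundred times too high. I suspect that atrial cells are also sensitive, but their calcium handling differs, and only your pilot can give the number.

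Select cells with no spontaneous activity, start near 20 nmol/L, and allow over two minutes per concentration. Record the last 50 seconds without gaps and count peaks that have no matching stimulus. Increase gradually if you see none, and decrease if cells begin to round up. Keep the concentration that sustains events while cells survive long enough for ranolazine to be added and removed.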